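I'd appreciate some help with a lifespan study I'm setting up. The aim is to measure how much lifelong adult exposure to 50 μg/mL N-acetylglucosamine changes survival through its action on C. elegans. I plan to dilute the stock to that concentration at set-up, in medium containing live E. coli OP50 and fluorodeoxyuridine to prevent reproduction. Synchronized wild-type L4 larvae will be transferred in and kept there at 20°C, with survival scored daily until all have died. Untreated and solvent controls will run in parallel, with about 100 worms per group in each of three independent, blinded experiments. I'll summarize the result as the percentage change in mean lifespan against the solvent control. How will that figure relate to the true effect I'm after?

Let's draw the culture with both organisms in it, because the bacteria also get the dose. N-acetylglucosamine is an excellent carbon and nitrogen source for E. coli, which imports it through its phosphotransferase system and feeds it into glycolysis and cell wall synthesis. Fluorodeoxyuridine does not stop that metabolism.

How fast would it go? We add 50 μg/mL, about 0.23 mM, once. A feeding density of roughly a billion cells per mL is a few hundred micrograms of dry biomass per mL, several times the mass of the sugar. Even allowing for sluggish uptake at 20°C, we would roughly expect depletion within hours to a few days. To deliver lifelong exposure, it would have to last about three weeks. On agar, diffusion into the lawn slows the loss but does not prevent it.

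We should also ask whether bacterial products or extra food could alter survival. They could, and neither control would reveal it, although so little added nutrient probably makes this secondary to losing the dose.

Our percentage will therefore describe a brief early pulse plus any change in the food. It will most likely sit near zero and understate any true effect of sustained exposure, so a null would not show that the compound is inactive. To measure the intended effect, we should feed all groups washed, metabolically inactivated OP50, for example after paraformaldehyde treatment, since UV-treated cells can keep metabolizing. We should then renew the medium every two or three days and assay spent medium to confirm that the concentration holds.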